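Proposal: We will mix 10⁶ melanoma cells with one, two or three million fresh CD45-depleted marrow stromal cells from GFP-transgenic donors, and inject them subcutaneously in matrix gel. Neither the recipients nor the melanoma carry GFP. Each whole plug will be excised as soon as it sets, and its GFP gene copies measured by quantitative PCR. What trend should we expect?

Review: Host tissue clinging to the plug won't inflate the count, because it lacks the transgene.

The design does assume that more cells give more response, which can fail for biological effects. Marrow stroma can suppress melanoma at one cell per ten tumor cells, yet do little at equal numbers and nothing at double. The cause is unknown and laboratories' results are mixed, so anyone measuring growth should check it.

That reversal, however, needs time for a tumor to grow, and these plugs come out within minutes. You are simply counting delivered DNA. Expect total copies to rise roughly as 1:2:3. Keep the three doses, extract each plug completely, and read the samples against an ordinary standard curve.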